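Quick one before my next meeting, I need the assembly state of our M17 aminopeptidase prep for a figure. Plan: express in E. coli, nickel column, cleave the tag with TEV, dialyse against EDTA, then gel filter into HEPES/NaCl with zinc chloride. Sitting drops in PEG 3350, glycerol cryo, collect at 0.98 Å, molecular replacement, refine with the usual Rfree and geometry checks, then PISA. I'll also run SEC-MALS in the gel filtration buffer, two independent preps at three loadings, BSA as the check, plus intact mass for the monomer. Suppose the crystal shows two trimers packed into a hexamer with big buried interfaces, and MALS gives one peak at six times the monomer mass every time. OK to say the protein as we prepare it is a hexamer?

For this figure to be wrong, the crystal and the solution measurement would both have to point to a hexamer that your preparation does not really contain, so I am looking for something they share.

Metal handling is the obvious candidate. M17 aminopeptidases bind two metal ions per active site, and in some family members assembly depends on metal occupancy. EDTA could dissociate the protein, and zinc could then favor a state different from the one in the cell. That would matter for a claim about physiological assembly. Your claim concerns the protein as prepared, however, and zinc is part of that preparation. MALS runs in the same buffer, so it measures exactly the material you describe.

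Could crystallization create the hexamer? PEG and high protein concentration can favor contacts that PISA then scores generously, and good refinement statistics would not reveal that. But MALS measures mass without a lattice, PEG or glycerol, and does so independently of shape. Two trimers forming a hexamer is also the familiar M17 architecture. A rapidly exchanging mixture would usually shift in apparent mass with loading, whereas you would have six monomer masses at all three loadings in both preps. Nonspecific zinc aggregation is unlikely to give one reproducible species of that size.

I also considered tag-driven association, since histidine tags can bridge through zinc, but you cleave the tag and intact mass would confirm its removal. E. coli has its own hexameric M17 enzyme, PepA, yet the intact mass and refined density should expose a preparation dominated by the wrong protein. BSA gives a reasonable check against a calibration error large enough to confuse trimer with hexamer.

Given those results, I would go ahead as planned and say that the protein as prepared is a hexamer in your zinc-containing HEPES/NaCl buffer at the concentrations tested. I am very confident in that reading, and see little risk that either method is misleading you.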